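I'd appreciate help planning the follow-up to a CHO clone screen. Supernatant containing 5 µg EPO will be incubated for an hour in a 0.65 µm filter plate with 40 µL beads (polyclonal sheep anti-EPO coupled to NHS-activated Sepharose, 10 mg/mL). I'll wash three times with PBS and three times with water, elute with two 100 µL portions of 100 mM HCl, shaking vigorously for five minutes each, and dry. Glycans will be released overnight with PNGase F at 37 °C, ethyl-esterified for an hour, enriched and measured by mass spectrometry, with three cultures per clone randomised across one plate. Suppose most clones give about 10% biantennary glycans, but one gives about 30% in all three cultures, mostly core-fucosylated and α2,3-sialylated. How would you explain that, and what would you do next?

The beads carry about 400 µg of sheep antibody, so leached IgG is a possible source of biantennary glycans. However, those would be largely neutral, whereas your α2,3-sialylated structures fit CHO production. Equal EPO inputs and bead volumes should also give similar backgrounds, rather than singling out one clone three times.

What might not cancel is host protein, especially if this clone has a low titre and needs more supernatant. But moving from 10% to 30% requires purely biantennary contaminants to supply over a fifth of all glycans, roughly micrograms of glycoprotein. That is unlikely after affinity capture and six washes. Acid elution could remove some sialic acid, but would not remove antennae.

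The likeliest explanation is that this clone really makes less-branched EPO, perhaps through lower MGAT4 or MGAT5 activity, reduced UDP-GlcNAc supply, or high secretion outpacing Golgi processing. I would regrow it beside a typical clone at matched harvest viability and run EPO glycopeptide LC-MS, which will confirm the carrier protein and locate the shift among Asn24, Asn38 and Asn83. Include a bead blank, then compare specific productivity, branching-enzyme expression and nucleotide sugars. If you want highly branched, highly sialylated EPO, deprioritise this clone.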